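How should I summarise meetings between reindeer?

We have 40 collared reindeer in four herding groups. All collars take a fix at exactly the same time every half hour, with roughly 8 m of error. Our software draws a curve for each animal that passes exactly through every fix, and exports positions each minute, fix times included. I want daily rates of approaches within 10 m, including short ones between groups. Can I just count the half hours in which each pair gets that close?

The usual approach is to fill in each track separately and count close approaches, and its weakness is that smoothed tracks can miss their own fixes. When location error is comparable to the contact distance, companions can be pulled apart for whole windows. Rates within groups may then fall even as rare links emerge.

Your curves, however, go through every fix, and the fixes are synchronised. Two reindeer recorded 7 m apart at noon are still 7 m apart at noon in the export. Every observed contact survives, so you have no erased contacts to search for.

Go ahead with your count. Calculate each pair's distance at every exported minute, and divide the record into half-hour windows centred on the fixes. Give a window a one if its smallest distance is 10 m or less, and a zero otherwise. Add these up and divide by the days both animals were tracked. Each result will be at least as high as the raw rate. Describe approaches found only between fixes as estimated, since the collars did not observe them.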